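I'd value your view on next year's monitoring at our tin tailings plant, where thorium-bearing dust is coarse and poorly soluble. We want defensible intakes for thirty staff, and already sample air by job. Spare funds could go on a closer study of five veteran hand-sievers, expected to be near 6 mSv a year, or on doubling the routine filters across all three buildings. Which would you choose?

Your present figures all reach the person by one indirect route. When a method depends on untested assumptions, running it twice as often repeats those assumptions twice as often. Only evidence that arrives by a different route can show that the whole scale is off.

You are trusting the inlet to admit large grains, the job mean to represent each siever, and a standard breathing rate to describe manual labour. In mineral sands, these are probable reasons why thorium bioassay can come out three to four times above air estimates. I can only suspect the same in tin tailings, but if it holds, extra filters would add confidence to an undercount of your highest doses.

Study the five, and make the core of that study a comparison with urine or lung measurements. Check first that their predicted excretion exceeds both the ICP-MS limit, about 0.002–0.01 mBq/day, and the dietary level in unexposed people. Take several 24-hour collections each, adding lung counts if feasible, and infer intake with an ICRP slow-absorption model. This should show whether the air records for the same years fall short. Have each siever also wear a sampler validated for your measured particle size on repeated shifts, and assess whether their work calls for 1.7 m³/h.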